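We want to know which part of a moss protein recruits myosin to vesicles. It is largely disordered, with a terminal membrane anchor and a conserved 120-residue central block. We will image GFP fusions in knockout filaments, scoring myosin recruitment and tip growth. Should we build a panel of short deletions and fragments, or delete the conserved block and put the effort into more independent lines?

Your second option rests a location on a single large gap. In modular proteins, such a gap can inactivate something lying intact beside it, even though the protein accumulates and its remote parts function.

I can only suspect this for your moss protein. But if the recruiting element borders the conserved block, every line could show green vesicles without myosin, and you would grow steadily surer of the wrong site.

Build the panel, which should settle it. Step through the block and both borders in contiguous deletions of 10 to 25 residues, and test anchored fragments with and without the block. Move the assignment to a border if only deletions there prevent recruitment and a fragment containing it suffices. Wherever a short deletion fails, restore the length with unrelated residues. Score recruitment and growth separately, and describe the segment as a probable spacer only for whichever recovers.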